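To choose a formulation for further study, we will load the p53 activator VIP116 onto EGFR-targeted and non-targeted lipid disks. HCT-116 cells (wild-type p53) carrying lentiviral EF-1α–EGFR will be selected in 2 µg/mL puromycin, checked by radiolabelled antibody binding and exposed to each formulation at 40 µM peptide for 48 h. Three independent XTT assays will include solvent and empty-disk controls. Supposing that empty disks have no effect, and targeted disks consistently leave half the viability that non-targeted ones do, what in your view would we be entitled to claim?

Let's start with what we are comparing: the same cells, peptide dose and exposure time, with two different carriers. We might worry that lentiviral transduction, puromycin selection or extra EGFR has changed how readily these cells respond to p53 activation. That could happen, but both formulations meet the same engineered population, so any shift in intrinsic sensitivity applies to both. It could change the size of the gap compared with parental HCT-116, but it cannot create a gap between formulations that otherwise act identically. The antibody binding also tells us that the intended receptor is on the surface.

Next we should ask whether the targeting ligand does something itself, since engaging EGFR can alter growth and metabolism. To explain a twofold difference, that effect would have to be substantial, and we would see it with empty targeted disks at the matching lipid dose. Provided our empty controls cover both disk types, their lack of effect disposes of this. A subtler possibility is that receptor signalling sensitises cells to the peptide. That would alter our explanation, but the targeted formulation would still be the more effective one, and greater uptake is the simpler reading.

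So we are entitled to claim that, at 40 µM for 48 h in EGFR-overexpressing HCT-116 cells, targeted disks carrying VIP116 reduce XTT-measured viability more than non-targeted ones, leaving about half the signal, and that the effect requires the peptide. This is consistent with improved delivery through EGFR and is a sound reason to take the targeted formulation forward. We have not measured a twofold gain in potency or uptake, or separated arrest from death. Dose-response curves, receptor blocking and a comparison with low-EGFR cells belong in the next stage.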